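Telling near-identical bacteria apart means counting single-letter differences in their DNA. One program, Clair3, has a strict mode that discards sites that seem to carry two different letters. For unknown reasons, some real differences get that label, and strains can look more alike than they are.

Cell sorting has a similar weakness. Collecting B cells with mutated antibody genes by the marker GL7 misses a group that has probably lost it while maturing. Each filter demands something that certain real cases lack.

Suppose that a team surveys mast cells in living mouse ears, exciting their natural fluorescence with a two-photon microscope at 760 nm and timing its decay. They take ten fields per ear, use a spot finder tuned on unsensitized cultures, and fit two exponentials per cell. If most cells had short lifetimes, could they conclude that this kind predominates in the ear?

The tally includes only what a preset filter admits, and such a filter inflates whichever class passes most easily. The spot finder corresponds to the strict mode or the marker gate, and faint cells to their unseen rejects. If long-lifetime cells are faint here, the majority could be an artefact.

There is reason to suspect so. Although those cells are the brighter kind in unsensitized cultures, short-lifetime cells outshine them about 2.5 to 2.7 times in living human dermis. The reversal is unexplained, and mice may differ. The team should measure both groups at equal depths in the ear, then set exposure and threshold for the dimmer, provisionally allowing triple the time at the same safe power. Before claiming a majority, they should rescan some fields for longer with a lower threshold. A rise in the long-lifetime share would show that the first count missed cells.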